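How can a test work perfectly and still miss what you are looking for? Endotoxin assays detect bacterial contamination through lipopolysaccharide. Mycoplasmas, which can accompany cultured parasitic worms, make none, and go unnoticed however well the assay's standards perform.

PCR can do the same. Primers designed from the reference strain of a cattle mycoplasma amplify the familiar version of the gene parC, but miss a divergent version that often holds the mutation associated with low drug susceptibility. Each method needs a feature that only some targets possess.

Exercise.

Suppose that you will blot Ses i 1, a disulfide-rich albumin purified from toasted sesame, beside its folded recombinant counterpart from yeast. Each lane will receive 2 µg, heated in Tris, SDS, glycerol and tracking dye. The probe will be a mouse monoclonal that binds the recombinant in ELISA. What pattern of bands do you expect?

Solution. The probe needs one particular site and has been proved on only one form, so equal loads need not give equal bands. The yeast product is the equivalent of the endotoxin standard or reference gene. The seed protein is the untested relative, and might appear faint or absent although it is there.

No firm prediction is possible, but the lack of reductant gives grounds for suspicion. Monoclonal 1C4 can entirely miss the related albumin Ara h 2 from roasted peanuts unless it is reduced, yet detects the recombinant either way. The mechanism is unknown, and other antibodies require intact disulfides. Therefore split both sesame preparations between 75 mM DTT and no DTT, heat at 95 °C for 10 minutes, and run the sets apart. Verify loading with Coomassie, and keep the condition in which the antibody finds the seed protein.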